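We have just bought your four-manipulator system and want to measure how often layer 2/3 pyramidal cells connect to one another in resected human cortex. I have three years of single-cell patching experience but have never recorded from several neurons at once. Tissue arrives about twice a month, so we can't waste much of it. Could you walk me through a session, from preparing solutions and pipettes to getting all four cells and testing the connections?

Rehearse on mouse slices first, building from two cells to four.

1. Arrange ethics and biosafety approval. Transport tissue in ice-cold, carbogenated sucrose ACSF.
2. Cut 350 to 400 µm slices perpendicular to the pia. Recover for 30 minutes at 34 °C, then hold at room temperature.
3. Fill 4 to 6 MΩ pipettes with K-gluconate internal containing 0.2% biocytin.
4. In 34 °C ACSF with 2 mM calcium, choose cells over 50 µm deep and within 100 µm of each other.
5. Park all four pipettes nearby under light, independent positive pressure. Seal each, then break in. If one fails, keep the other three, since replacing it risks them all.
6. Fire each cell in turn (four spikes, 20 Hz), averaging 30 to 50 sweeps, 10 seconds apart.

Expect roughly one or two connections per 12 directions tested. Report this as a detection rate and state your internal, since spilled ATP and GTP may mask connections. That is unproven in human cortex, so try interleaving nucleotide-free internal, watching for rundown, only if rates stay inexplicably low.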